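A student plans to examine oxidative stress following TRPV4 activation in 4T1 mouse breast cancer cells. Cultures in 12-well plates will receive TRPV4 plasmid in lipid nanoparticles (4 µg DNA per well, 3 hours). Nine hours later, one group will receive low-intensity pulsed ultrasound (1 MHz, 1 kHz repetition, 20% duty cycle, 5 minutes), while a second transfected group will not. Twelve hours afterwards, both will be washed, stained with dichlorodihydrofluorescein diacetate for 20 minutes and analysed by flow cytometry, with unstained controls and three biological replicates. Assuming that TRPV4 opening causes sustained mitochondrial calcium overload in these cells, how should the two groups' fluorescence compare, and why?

TRPV4 is a calcium-permeable channel that responds to mechanical stimulation. Nine hours after transfection ends, cells should have begun expressing it, so ultrasound should increase calcium entry. Sustained mitochondrial calcium overload then disrupts electron transport and promotes permeability transition, increasing the production of reactive oxygen species. Inside cells, esterases remove the probe's acetate groups, and oxidation converts it to green fluorescent dichlorofluorescein.

Could ultrasound supply that signal by itself, through cavitation or heating? Five minutes at low intensity and a 20% duty cycle, without added microbubbles, should cause little violent cavitation and only modest, brief warming. Any radicals formed would vanish almost immediately, and residual peroxide would be cleared long before the cells are washed and stained twelve hours later. The probe therefore reports oxidation occurring in the cells at that later time, which sustained overload readily explains. Any lingering stress from sonication itself is likely to be small and would push in the same direction, so it does not alter the prediction. Both groups also share the stress of lipid and DNA exposure.

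The ultrasound-treated cells should therefore fluoresce more brightly, with a right-shifted histogram and a higher median intensity than the unsonicated transfected cells, because calcium-overloaded mitochondria keep generating oxidants. Both stained groups should lie above the unstained controls.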